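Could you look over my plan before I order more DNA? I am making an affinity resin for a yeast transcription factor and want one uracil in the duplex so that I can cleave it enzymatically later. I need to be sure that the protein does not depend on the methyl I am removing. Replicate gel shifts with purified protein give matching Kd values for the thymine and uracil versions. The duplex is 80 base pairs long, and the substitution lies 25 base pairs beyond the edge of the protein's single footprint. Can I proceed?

Compare the two Kd values against their replicate error, and accept the match if that error is small enough for your purification. You can express the difference as RT ln[Kd(U)/Kd(T)], using 0.59 kcal/mol for RT at 25 °C. For scale, a twofold change is about 0.4 kcal/mol.

Matching affinities deserve suspicion when the thymine lies within the bound site. There, losing a recognized methyl may let the complex rearrange and regain the energy, which calls for a cytosine versus methylcytosine comparison and footprints of free and bound DNA. Your substitution is more than two helical turns outside the protected region. The protein has no contact there to lose or compensate for, so those extra experiments would not change your decision.

Order the uracil duplex as designed and couple it to the resin. Run a small batch to confirm capture and cleavage, as you would with any new resin, and then scale up. In your notes, record that removing this flanking methyl has no detectable effect on affinity.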